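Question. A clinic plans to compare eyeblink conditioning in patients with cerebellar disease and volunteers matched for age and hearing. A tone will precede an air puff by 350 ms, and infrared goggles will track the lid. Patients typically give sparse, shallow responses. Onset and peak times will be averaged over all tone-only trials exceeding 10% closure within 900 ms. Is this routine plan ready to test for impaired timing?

Model answer. Patients might be suspected of hearing the tone less well, but the groups are matched for hearing.

The weakness lies in comparing a derived score between groups that differ in something else feeding it. That other difference then gets reported under the score's name. Gene-silencing RNAs, for instance, can look feeble when their targets lie far from a reporter's fluorescent gene, possibly because translation continues after distant cutting. Position is mistaken for potency.

Here learning strength could be mistaken for timing. In mice, a 10% threshold admits small, randomly timed lid movements, which account for more of a poor learner's responses. If these goggles do likewise, patients' onsets and peaks will shift toward 450 ms, making early responses seem delayed.

The analysis therefore needs amending. Test the suspicion by scoring stretches without stimuli and plotting amplitude against latency in each group. Model individual trials, with amplitude as a covariate and participant as a random effect, fitting onset and peak separately. Do not centre amplitude within participants, which would leave the group difference unadjusted. Verify that amplitudes overlap, then refit both without the covariate and with a stricter threshold chosen blind to diagnosis.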